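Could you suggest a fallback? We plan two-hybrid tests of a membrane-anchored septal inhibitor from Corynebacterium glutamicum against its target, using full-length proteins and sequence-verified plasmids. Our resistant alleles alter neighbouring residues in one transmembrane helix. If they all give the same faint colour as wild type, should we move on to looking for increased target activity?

A cloning mix-up is unlikely with sequenced plasmids. Notice instead that you would be abandoning an explanation because a substitute assay showed no difference. A faint signal can outlast the loss of a protein's normal positioning. That occurs, without a known cause, in one Bacillus system, so for your organism it is a possibility to check. If it applies, you would be hunting extra activity in targets that just fail to collect the inhibitor.

Full-length colour can hide lost recruitment in helix mutants, so look in Corynebacterium next. Replace the native gene with each allele, and compare the fraction of marked division sites holding fluorescent inhibitor, confirming similar levels of intact fusion. If a stable inhibitor segment localizes alone, redo the two-hybrid with that segment beside the whole protein. Vacant sites and weaker segment binding, with normal length in the absence of inhibitor, would support impaired recruitment. Occupied sites or short cells would justify your activity experiments.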